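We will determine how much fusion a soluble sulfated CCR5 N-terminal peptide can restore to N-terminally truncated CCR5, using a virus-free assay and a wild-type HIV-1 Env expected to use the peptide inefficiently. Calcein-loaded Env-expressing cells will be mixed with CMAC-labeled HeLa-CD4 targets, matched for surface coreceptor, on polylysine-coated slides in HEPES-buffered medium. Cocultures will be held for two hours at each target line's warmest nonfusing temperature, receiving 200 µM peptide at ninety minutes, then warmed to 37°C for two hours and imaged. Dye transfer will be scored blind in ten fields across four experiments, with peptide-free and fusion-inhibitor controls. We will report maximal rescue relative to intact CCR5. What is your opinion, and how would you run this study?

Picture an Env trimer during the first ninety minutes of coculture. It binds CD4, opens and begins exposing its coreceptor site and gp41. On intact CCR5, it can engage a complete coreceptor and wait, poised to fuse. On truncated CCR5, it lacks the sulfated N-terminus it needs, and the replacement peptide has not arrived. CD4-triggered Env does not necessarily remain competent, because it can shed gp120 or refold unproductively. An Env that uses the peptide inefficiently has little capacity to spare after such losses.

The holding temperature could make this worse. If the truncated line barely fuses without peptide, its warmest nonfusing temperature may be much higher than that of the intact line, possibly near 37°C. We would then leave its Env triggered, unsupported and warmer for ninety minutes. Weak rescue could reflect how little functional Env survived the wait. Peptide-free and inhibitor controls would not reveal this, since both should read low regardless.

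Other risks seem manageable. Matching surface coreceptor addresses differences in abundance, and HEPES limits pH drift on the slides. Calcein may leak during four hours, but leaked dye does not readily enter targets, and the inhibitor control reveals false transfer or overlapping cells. The dose may not be saturating, but that only limits the claim to 200 µM.

What should the hold accomplish, then? It lets Env assemble with its coreceptor while cooling blocks fusion and probably slows inactivation. On truncated CCR5, assembly should need bound peptide, and it may be slow even if the peptide itself binds quickly. Late addition wastes three quarters of that opportunity. Going straight to 37°C would not solve this, because slow assembly would then compete with faster Env decay. An inefficient Env has its best chance with a long, cool period in which every component is present.

I would keep the hold and make two changes. Add 200 µM peptide at first contact and leave it in throughout, and determine the truncated line's warmest nonfusing temperature with peptide present, so that the hold is a true arrest. After two hours there, warm to 37°C for two hours and score against intact CCR5 held at its own threshold.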